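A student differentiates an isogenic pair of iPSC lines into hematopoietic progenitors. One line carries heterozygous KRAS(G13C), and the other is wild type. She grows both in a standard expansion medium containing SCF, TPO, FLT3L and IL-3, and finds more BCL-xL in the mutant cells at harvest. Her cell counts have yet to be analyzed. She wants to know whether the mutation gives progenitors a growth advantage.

Question 1: Should she predict higher mutant counts from the BCL-xL result?

Answer: No. She measured the protein in cells that lasted until harvest, which leaves out those already lost. Mutants can have raised BCL-xL while cycling less, tending to die more and yielding fewer cells.

Question 2: Why will her counts give only part of the answer?

Answer: The winner can change with the cytokines. Mutants survive and cycle better in SCF plus FLT3L, whereas IL-3, even alone, can leave them behind wild type. Mutant RAS may compensate for weak stimulation but cause stress under IL-3, although this is unproven.

Question 3: What should she do next?

Answer: She should plate equal numbers of lineage-negative CD34+CD43+ cells in her original medium, in SCF plus FLT3L, and in that pair with IL-3. After seven days, she should calculate yield as viable events × beads added / bead events and ask whether IL-3 lowers the mutant-to-wild-type ratio below one. EdU and death assays, with dying cells retained, should explain any shift. Because evidence is narrow and laboratories disagree, she must check it across independent differentiations.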